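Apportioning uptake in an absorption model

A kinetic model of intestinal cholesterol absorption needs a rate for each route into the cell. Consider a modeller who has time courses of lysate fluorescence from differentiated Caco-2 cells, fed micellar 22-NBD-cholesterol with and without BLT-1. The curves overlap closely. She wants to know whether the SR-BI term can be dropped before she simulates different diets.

A labelled sterol reports its own route into the cell, which need not be that of cholesterol. In Caco-2 cells given bile salt micelles, NBD fluorescence can remain at vehicle level under a BLT-1 treatment that removes more than three fifths of 21-methylpyrenyl-cholesterol uptake. Overlapping NBD curves therefore cannot justify deleting the term, regardless of their precision.

To estimate it, proceed as follows.

1. Adopt the pyrene analogue or radiolabelled cholesterol.
2. Confirm carrier dependence with 5 µM tracer in lipid mixtures containing 2 or 5 mM taurocholate. Three-hour uptake should rise steeply at the higher concentration.
3. Pilot 10 µM BLT-1 with both the new tracer and NBD, and base replication on the one that responds.
4. Take vehicle rate minus inhibited rate as the provisional SR-BI term.

Nor should NBD automatically supply the passive rate. Its uptake can decline with 50–100 µM ezetimibe in Caco-2 cells and after SR-BI deletion in mouse macrophages. Because evidence is limited and inconsistent across laboratories, test its response to carriers, ezetimibe and SR-BI or NPC1L1 knockdown in the cells being modelled.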